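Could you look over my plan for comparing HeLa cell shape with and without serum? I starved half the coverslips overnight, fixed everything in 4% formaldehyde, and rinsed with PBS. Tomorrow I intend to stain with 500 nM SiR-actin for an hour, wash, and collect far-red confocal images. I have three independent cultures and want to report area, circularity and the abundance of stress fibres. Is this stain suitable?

Yes, go ahead with SiR-actin. It causes trouble in living cells, where it stabilises filaments and can produce blebs and aggregates, particularly in HeLa cells given verapamil. Your cells were fixed before meeting the probe, so it cannot remodel their actin or change their outlines.

Stain at 500 nM as planned, wash, and image every coverslip with the same settings, avoiding saturated pixels. Verapamil has no purpose here, because fixed cells do not pump dye out. You would gain nothing from SiR-XActin, the weaker binder preferred for live work. It washes out quickly, whereas SiR-actin survives washing and is nearly twice as bright in fixed cells at this concentration.

Choose fields without regard to cell shape, apply one segmentation procedure to both groups, and exclude cells cut by the image border. Check a sample of outlines by eye, then calculate circularity as 4π × area / perimeter². Score stress fibres with the group labels hidden. Finally, summarise each culture separately and compare the conditions using the three cultures as your replicates.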